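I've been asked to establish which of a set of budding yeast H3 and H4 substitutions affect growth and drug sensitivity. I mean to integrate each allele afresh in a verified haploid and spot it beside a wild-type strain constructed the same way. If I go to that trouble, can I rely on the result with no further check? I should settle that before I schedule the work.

For removing plasmid copy number as a variable, yes. It is also the right default, because some library mutants shed sensitivities and others grow worse when their alleles go onto plasmids in a new host, with neither version shown to be the better guide. To blame the substitution, however, I still have to show that the phenotype follows it. A single new transformant can have peculiarities of its own.

I'll start with HHT2-HHF2 replaced by a marker and put in mutant or wild-type cassettes bearing a second marker. The marker swap and flanking PCR will confirm placement, and a cross will bring in the HHT1-HHF1 deletion. For each allele I need several independent integrants with the correct sequence, all compared with the matched control. Finally, I'll dissect a cross and see whether the spores that inherit the allele also inherit the defect.

Agreement with the library is not required, since fresh integration can reveal slow growth that the library strain lacks. I'll schedule the crosses now and accept phenotypes that recur across integrants and cosegregate.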